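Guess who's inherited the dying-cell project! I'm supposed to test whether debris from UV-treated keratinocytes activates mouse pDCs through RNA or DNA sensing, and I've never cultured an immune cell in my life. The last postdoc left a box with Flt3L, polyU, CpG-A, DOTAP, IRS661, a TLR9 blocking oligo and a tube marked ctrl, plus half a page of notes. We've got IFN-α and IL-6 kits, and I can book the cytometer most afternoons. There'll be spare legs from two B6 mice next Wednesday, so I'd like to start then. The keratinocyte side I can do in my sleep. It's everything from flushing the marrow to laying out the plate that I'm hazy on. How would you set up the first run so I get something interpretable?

Grow Flt3L cultures from each mouse separately and stimulate on day 8, aiming first to show that the cells respond and the blockers are selective.

Flush femurs and tibias aseptically, strain and briefly lyse red cells. Seed 1.5 million cells/mL in RPMI with 10% FBS, glutamine, pyruvate, antibiotics, 50 µM 2-mercaptoethanol and 100 to 200 ng/mL Flt3L, then leave undisturbed. Harvest loose cells gently and check for live CD11c+ B220+ Siglec-H+ pDCs, often 15 to 40%.

Plate 200,000 cells in 200 µL in round-bottom wells, one plate per mouse, with these stimuli:

- Use medium and DOTAP alone as baselines.
- Use polyU (2 µg/mL, complexed with DOTAP serum-free for 15 minutes) for TLR7, and CpG-A (0.5 µM) for TLR9.
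- Add debris at one keratinocyte equivalent per two and per ten cells.

Run each in triplicate with no oligo, IRS661, TLR9 blocker or control, added at 1 µM 30 minutes earlier. Include debris-only and unirradiated keratinocyte controls, all mycoplasma-free.

Replace "ctrl" if order records can't identify it or show it's the usual 15-mer, which can itself stimulate mouse pDCs and exaggerate apparent blockade. Order a fully phosphorothioated IRS661 scramble without the 5′ TGC, CpGs or G runs. It should match the no-oligo wells for both cytokines, with and without agonist.

At 20 hours, freeze supernatants for both ELISAs and check viability. Trust each blocker only if it inhibits its own agonist and spares the other.

If debris alone is silent, which is common, try it with DOTAP to test whether delivery is limiting. Confirm hits with nucleases and sorted pDCs, since conventional DCs also make IL-6.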